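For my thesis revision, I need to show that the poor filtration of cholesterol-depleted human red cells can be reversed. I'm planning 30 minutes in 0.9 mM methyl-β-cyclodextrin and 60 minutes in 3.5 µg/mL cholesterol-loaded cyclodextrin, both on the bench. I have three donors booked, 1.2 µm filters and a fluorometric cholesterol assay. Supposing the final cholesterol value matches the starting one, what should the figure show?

Show filter passage and cholesterol content in paired panels, measured on the same aliquots. Your protocol refills the cells completely, yet leaves them without their cholesterol-enriched rim domains and about as hard to filter as depleted cells. A content panel alone would advertise a recovery that hasn't happened.

Work on each donor's blood while it is fresh. Give both panels four bars: untreated, depleted, repleted, and cells exposed to a cyclodextrin–cholesterol mixture that keeps content constant. That last group should filter normally. If it doesn't, check your reagent and handling, then repeat.

Expect your legend to read, "Add-back restored cholesterol content but not filterability." Don't extend that to saying cholesterol is irrelevant, because you won't have restored its distribution.

Set aside cells for other add-back doses or times, which are an unproven but sensible next move, and image them live with mCherry-D4, scoring rim and central domains separately. If a condition brings both panels to untreated levels, present it as your rescue. Otherwise, submit the figure with the legend above.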